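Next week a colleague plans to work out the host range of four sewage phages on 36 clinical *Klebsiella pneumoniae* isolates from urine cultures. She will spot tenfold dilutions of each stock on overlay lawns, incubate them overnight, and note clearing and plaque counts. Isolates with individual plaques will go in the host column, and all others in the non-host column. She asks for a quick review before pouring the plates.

The plan may miss hosts. Some isolates showing an opaque zone without plaques still raise the phage titre in broth, although most do not. She should infect each such pair in LB at 0.1 phage per cell, shake for 24 hours at 37 °C, and titrate cell-free samples on the propagation strain before and after. Controls are phage alone, isolate alone, and phage with its propagation strain. A rise need not mean that the bulk stock grew, so she should list reproducible rises separately as "amplifies in broth" and leave the remaining zone-only pairs out.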